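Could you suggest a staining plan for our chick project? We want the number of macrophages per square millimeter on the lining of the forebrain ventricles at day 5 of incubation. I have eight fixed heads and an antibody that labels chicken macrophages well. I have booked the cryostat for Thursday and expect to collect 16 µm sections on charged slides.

Book a vibratome instead. Nothing surrounds cells perched on that lining, so even on slides they can wash off or shift, lowering your count. Embed the unopened brain in agarose and cut 500 µm slices. Most importantly, cover each slice with fresh agarose before any staining, and let it set under a coverslip. Remove the coverslip, stain through the gel, and count in confocal stacks away from the cut faces. Support is limited and comes from mice, so pilot this in chick, watching for bare patches, clumps and cells on the glass.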